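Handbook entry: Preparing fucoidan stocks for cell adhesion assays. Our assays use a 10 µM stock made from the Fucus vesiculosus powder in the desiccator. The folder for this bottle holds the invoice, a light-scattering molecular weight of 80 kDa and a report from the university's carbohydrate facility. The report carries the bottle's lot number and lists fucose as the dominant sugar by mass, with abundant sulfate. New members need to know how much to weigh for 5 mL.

The facility's report already establishes fucose and sulfate in this very lot. Molecular weight can mislead when composition is unknown, because powders lacking fucoidan can still return plausible sizes. Here you can proceed without retesting.

1. Record the lot and report in your notebook, since the evidence covers only that lot.
2. Weigh 4.0 mg, because 10 µmol/L × 0.005 L × 80,000 g/mol gives that mass.
3. Dissolve it fully in buffer and make up to 5 mL, so that aliquots are uniform.
4. Label it 0.8 mg/mL and nominally 10 µM, since molecular weight is an average.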